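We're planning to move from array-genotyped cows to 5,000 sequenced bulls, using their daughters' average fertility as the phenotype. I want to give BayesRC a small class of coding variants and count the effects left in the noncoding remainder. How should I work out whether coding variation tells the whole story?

Even with sequence data, small noncoding effects could be real, misplaced or both, since BayesRC can fit thousands outside a complete annotation in simulated cattle. Generate several coding-only traits from your 5,000 bulls' sequences, across realistic effect numbers and sizes. Match the heritability of the daughter averages, because those are your phenotypes. Rerun your exact analysis and set the noncoding counts beside the real one. Where they are comparable, draw no verdict on coding variation from them. Where the real count is much higher, investigate the difference as possible noncoding signal.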